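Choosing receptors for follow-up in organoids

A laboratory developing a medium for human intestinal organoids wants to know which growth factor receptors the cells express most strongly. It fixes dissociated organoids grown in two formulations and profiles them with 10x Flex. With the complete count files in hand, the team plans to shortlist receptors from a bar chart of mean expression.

Such bars reflect probe performance as well as expression. One probe may provide almost an entire total, exceeding its partners more than a hundredfold.

Begin with the raw probe-by-barcode matrix, keeping real cells and pooling both formulations. Counting zeros, calculate r = probe mean / highest probe mean for that gene. Consider removing probes with r below 0.2, which may leave about two per gene. Divide each cell's retained sum by the number retained, and normalize. Because improved accuracy is not established, check whether default sums give the same shortlist.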